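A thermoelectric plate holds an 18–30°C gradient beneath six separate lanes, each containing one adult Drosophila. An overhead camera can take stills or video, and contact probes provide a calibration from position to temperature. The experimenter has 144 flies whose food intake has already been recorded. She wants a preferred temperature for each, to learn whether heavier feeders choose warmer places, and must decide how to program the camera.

Start with how a position arises. A released fly explores, then stays near the temperature it prefers. For an isolated fly, settling takes about three minutes. Later frames mostly repeat that choice, so a still taken then approximates a reading at 10–20 minutes.

Next, preference itself rises through the light period. Each measurement therefore combines the individual's tendency with a time-of-day shift. Longer recordings barely improve the first part, while spreading the flies further across the second.

The trial should therefore end once settling is complete. Capacity follows as lanes × window ÷ (trial + handling), counting only whole rounds. With a 120-minute window and three minutes to reload, twenty-minute videos accommodate 30 flies, while three-minute trials accommodate 120.

So load the lanes, wait three undisturbed minutes, take one photograph and convert each position to temperature. Recheck the gradient between rounds, and use the same hours on both days needed.

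The settling time is only lightly documented and may depend on the lanes. Compare 3, 10 and 20 minutes beforehand, with about twelve flies each, and wait longer if the drift would affect the conclusion.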